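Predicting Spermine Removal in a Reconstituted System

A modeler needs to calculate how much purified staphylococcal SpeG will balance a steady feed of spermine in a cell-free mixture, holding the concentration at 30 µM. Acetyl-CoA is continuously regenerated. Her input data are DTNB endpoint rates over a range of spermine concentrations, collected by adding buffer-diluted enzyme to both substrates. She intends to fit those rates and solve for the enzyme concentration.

At balance, the feed rate J equals the removal rate. With enzyme concentration E, spermine concentration S and half-saturation K, J = E·kcat·Sⁿ/(Kⁿ + Sⁿ). Hence E = J(Kⁿ + Sⁿ)/(kcat·Sⁿ).

These constants depend on the enzyme's history. Spermine also binds between SpeG subunits, ordering a loop and altering oligomerization. Polyamine-free enzyme can show a kcat tens of times lower and a K tens of times higher, which together understate efficiency roughly a thousandfold. Her mixture exposes SpeG to spermine continuously, so her present data could call for far too much enzyme. She needs rates from enzyme that has stayed with spermine.

1. Prepare 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100, omitting albumin, which can be acetylated.
2. Dilute tag-cleaved, reductant-free SpeG to 100 µg/mL in this buffer with 4 mM spermine, then to 40 nM monomer with 0.4 mM spermine.
3. Dilute twentyfold into twice each final concentration, covering up to 1.5 mM final. Count the carryover of 0.4 mM/40, or 10 µM.
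4. Pre-incubate 50 µL per well, lengthening the wait until rates stabilize.
5. Start with 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. Allow up to five minutes at 22°C, reducing time or enzyme to approach 10% consumption.
6. Add 100 µL of 6 M guanidine-HCl, then 100 µL of 0.4 mM DTNB with 1 mM EDTA, both in 100 mM Tris pH 8.0. Read at 412 nm against enzyme-free blanks and thiol standards.
7. Fit with n free and with n = 1. If the expected hyperbola holds, calculate E = J(K + 30)/(30·kcat), with concentrations in µM.

The mechanism is unproven, and other assay conditions may contribute to the gain. She should run matched unprimed wells and check the predicted dose in her actual mixture.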